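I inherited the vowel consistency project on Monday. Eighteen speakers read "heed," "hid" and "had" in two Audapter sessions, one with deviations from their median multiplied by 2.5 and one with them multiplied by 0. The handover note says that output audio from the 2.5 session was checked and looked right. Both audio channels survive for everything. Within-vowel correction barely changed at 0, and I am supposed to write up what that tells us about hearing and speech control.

I notice that only magnification was checked. Processing errors hardly matter beside enlarged deviations, but they can be most of what is left at gain 0. These speakers may still have received something like half their usual deviation. That estimate is specific to one implementation, so I need our own number.

I'll retrack both channels outside Audapter and average over 5–30% and 40–60% of the vowel. With offline baseline medians for each speaker, vowel and window, I'll take c = 1200 × log2(F / median) for both formants, then D = sqrt(c1² + c2²). Each speaker's R is mean headphone D over mean microphone D. Unaltered baseline trials should come out near 1, and I'll look for bad tracks and constant offsets that could push R up.

Before looking, I'm defining R of 1 or more at gain 0 as a failed manipulation to exclude, though I'll report everyone's R.

If much deviation remains, speakers could have been using it. I can then write only that the measured reduction did not detectably alter correction. Arguing that hearing is unnecessary would take negligible heard deviation from the early window onward.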